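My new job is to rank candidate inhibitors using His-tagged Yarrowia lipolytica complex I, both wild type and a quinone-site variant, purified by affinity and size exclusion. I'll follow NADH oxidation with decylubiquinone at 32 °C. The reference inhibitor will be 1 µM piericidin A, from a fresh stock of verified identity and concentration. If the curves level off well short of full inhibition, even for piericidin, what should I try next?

Degraded piericidin is the obvious suspect, but a fresh, verified stock disposes of that.

What I haven't justified is treating everything a preparation does as the work of the protein on its label. Whatever purifies alongside that protein adds its own effects to the account. Arginine-rich histone powder, traditionally called H3, can be mostly other histones, so H3 gets credit for things they may be doing.

My tube says complex I, but Yarrowia also makes NDH2, an alternative NADH dehydrogenase that can come through both columns. It runs the same reaction and ignores piericidin. I would overestimate the complex I activity left at the plateau and dismiss good compounds as partial inhibitors. The variant could look resistant while being dead. Carryover varies among preparations, so I can't subtract a standard amount.

I'll therefore change the donor before raising any doses. Complex I oxidizes deamino-NADH and NDH2 essentially doesn't, so I'll repeat the curves with it at 200 µM, beside NADH wells. If NDH2 is responsible, the raised plateau should appear only with NADH, and SDS-PAGE may show an extra band near 60 kDa. Piericidin-treated wild type will define my deamino-NADH baseline. Unless the uninhibited variant clearly exceeds it, I'll neither normalize its rate to enzyme content nor use it to rank compounds.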